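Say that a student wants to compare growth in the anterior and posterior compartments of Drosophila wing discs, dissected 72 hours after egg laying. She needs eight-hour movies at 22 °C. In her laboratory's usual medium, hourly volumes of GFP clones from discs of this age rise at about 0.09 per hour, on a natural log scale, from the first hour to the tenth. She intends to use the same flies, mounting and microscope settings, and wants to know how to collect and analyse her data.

**1. Should she change the medium?**

No. Adding adenosine deaminase is the recommended starting point, on the strength of bench experience, for people establishing long cultures of young wing discs. It is also something to test when such discs stop growing. Her discs already grow steadily for longer than her movies will last, so she needs neither the additive nor a trial of it.

**2. What makes her existing measurements sufficient?**

They are resolved by the hour, so no plateau is hidden inside an average. They also come from discs of the right age under her own conditions. A rate of 0.09 per hour gives a doubling time of ln(2)/0.09, or nearly eight hours, which indicates good growth.

**3. How should she compare the compartments?**

She should segment clones in three dimensions and average three consecutive frames for each hourly volume. Each rate is then ln(V₂/V₁)/(t₂ − t₁). She can record in the usual medium and compare anterior with posterior rates within each disc.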